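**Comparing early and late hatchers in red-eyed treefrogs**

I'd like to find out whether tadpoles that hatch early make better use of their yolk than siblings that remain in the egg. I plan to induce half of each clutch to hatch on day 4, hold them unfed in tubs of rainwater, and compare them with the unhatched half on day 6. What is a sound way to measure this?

**Best answer:** Look at the guts in both groups before attributing any growth to yolk. Take ventral photographs when you split the clutch and at matched ages through day 6, and score yolk and other material separately.

An unfed animal may still be swallowing things. In Leptodactylus fragilis, larvae moved into apparently clean water at about 12 days develop brown gut contents within two days, probably by ingesting something. Whether that adds growth is unclear. Your hatchlings are younger and a different species, so check instead of assuming that they do the same. As long as their mouths and guts are nonfunctional, they count as non-feeding.

If material appears, examine gut smears from both groups under a compound microscope. Algae, fibers or grit only in the swimmers show ingestion.

Length alone cannot separate yolk use from feeding or water uptake. Calculate dry body mass gained, excluding yolk, per unit of dry yolk lost, using samples from before other contents appear. If unexplained material is already there, report the size difference with yolk use and incidental feeding as possible contributors.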